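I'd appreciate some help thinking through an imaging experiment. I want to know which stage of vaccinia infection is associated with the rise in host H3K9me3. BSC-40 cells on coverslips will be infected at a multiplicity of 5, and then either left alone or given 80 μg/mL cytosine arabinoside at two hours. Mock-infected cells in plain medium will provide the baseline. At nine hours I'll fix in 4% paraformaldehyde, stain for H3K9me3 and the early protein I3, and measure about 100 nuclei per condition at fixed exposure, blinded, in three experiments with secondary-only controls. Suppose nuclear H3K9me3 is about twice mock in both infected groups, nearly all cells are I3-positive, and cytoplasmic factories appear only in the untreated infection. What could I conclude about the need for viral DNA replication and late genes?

I start with what the drug leaves intact. Cytosine arabinoside allows entry, early transcription and uncoating, but blocks viral DNA synthesis and therefore the intermediate and late expression that depends on it. I3 staining in nearly all cells tells me that both groups were infected and made early protein, and the missing factories tell me that the block worked.

I do wonder whether the drug could raise H3K9me3 by itself, since the mock cells never see it. It stalls host replication forks, and replication stress can alter chromatin. To overturn the reading, though, it would have to roughly double the signal across the population within seven hours, and happen to replace a viral effect of the same size that it had just abolished. Its action falls mainly on cells in S phase, and drug-induced senescent heterochromatin generally takes days to develop. A small contribution is plausible, but that coincidence is unlikely. A drug-treated mock coverslip would be a cheap confirmation, though I would not expect it to change the conclusion.

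I also consider the two-hour addition, which is close to the onset of viral replication. A little DNA might be made before the block takes hold. However, this high dose acts quickly, and without visible factories any late expression should be a small fraction of normal. That trace would have to produce the entire response, which seems a poor explanation for an undiminished rise.

I would conclude that viral DNA replication and intermediate and late gene expression are not required for the roughly twofold rise in H3K9me3 at nine hours. The trigger lies at a pre-replicative stage, meaning entry, incoming virion components, uncoating or early gene products. This experiment does not separate those possibilities, and UV-inactivated virus or cycloheximide would be the next step for testing whether early expression is needed.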